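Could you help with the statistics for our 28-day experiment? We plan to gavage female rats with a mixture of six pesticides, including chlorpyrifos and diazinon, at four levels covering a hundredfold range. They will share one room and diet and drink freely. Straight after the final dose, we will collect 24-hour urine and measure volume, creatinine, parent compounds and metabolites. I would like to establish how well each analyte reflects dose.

Each result will come from an aliquot of a whole day's urine, so it reflects both what the rat excreted and how much water it passed. That is why people usually multiply by volume. Yet in rats housed and dosed like yours, this buys little. Most polar metabolites, including those of organophosphates, gain just a few hundredths in R², while parent compounds and certain metabolites are reported to lose fit. Creatinine adjustment is also said to leave linear and rank correlations much as they were.

I would therefore make ng/mL the default and decide on exceptions one analyte at a time.

First, look at body weights. If they differ, put volume and amount on a per-kilogram basis for everything that follows.

Second, plot volume against dose. If treatment moves it, present both concentration and amount, since multiplying would build that treatment effect into your marker.

Third, if volume is steady, subtract each dose group's mean log concentration from its animals' log concentrations, and do likewise for log volume. Regress the concentration deviations on the volume deviations.

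Fourth, read the slope's confidence interval. When it lies wholly below −0.5, conversion reduces scatter on the log scale, so try amount first. Linear R² need not follow, because across your range it depends heavily on the top groups. When the interval crosses −0.5, keep concentration and add amount as a sensitivity analysis. When it lies above, simply keep concentration.

Finally, give rank correlation and the separation of neighbouring groups alongside each linear fit. Some analytes track dose poorly, and these views help you see where.

Keep the volumes on file for any clearance or mass balance work. In the protocol, name concentration as the primary marker, with a switch allowed only for analytes that show a clear benefit.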